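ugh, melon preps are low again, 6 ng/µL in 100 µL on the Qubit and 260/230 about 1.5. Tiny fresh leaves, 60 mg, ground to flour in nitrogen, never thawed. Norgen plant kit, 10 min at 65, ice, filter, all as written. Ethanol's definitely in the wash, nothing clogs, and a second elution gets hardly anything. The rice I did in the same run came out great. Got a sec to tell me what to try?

Try the 10 minute lysis at room temperature, about 25 °C. With this kit, 65 °C can lower melon yield and 260/230, possibly by dissolving more polysaccharides that hinder binding without clogging. The good rice largely clears your kit and technique. Keep it at 65 °C, since grasses can benefit from heat.

To check, split a few melon powders equally between the two temperatures and compare by Qubit. If yields stay low, run one powder unheated at 20, 40 and 60 mg with unchanged buffer volumes. Disperse it immediately, mix occasionally during lysis, and spin hard for 5 minutes after the ice step, before filtering. If less tissue gives as much DNA or more, it's overloading, so stay low. If all remain poor, switch to CTAB with 1.4 M NaCl and PVP, doing the chloroform step in a hood.

Add an extra wash and elute in 50 µL of warm buffer. Also, 260/230 is unreliable at this concentration, so your existing 600 ng may be fine for PCR.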